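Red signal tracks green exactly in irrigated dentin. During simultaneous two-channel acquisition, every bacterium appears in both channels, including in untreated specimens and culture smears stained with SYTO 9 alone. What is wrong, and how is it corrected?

This is SYTO 9 bleeding through into the red channel. Its emission has a long red tail, which the propidium iodide (PI) detector collects during simultaneous acquisition. The smear stained with SYTO 9 alone settles it, because it contains neither PI nor dentin.

1. Switch to sequential acquisition. Excite SYTO 9 at 488 nm and collect about 500 to 540 nm, then excite PI at 561 or 543 nm and collect about 610 to 680 nm. Switching between lines keeps the channels aligned.
2. Confirm that the 488 nm laser is off during the red scan, since leaving it active in both tracks recreates the problem.
3. Set power and gain using live and killed controls stained with both dyes, avoiding saturation. Thirty minutes in 70% isopropanol gives a suitable killed control.
4. Reimage the smear stained with SYTO 9 alone, which should now show only background in red. Killed cells with PI alone should likewise be dark in green.
5. Image stained, sterile dentin that received the same irrigation to establish background, then fix the settings for all groups.

If red persists in the smear with only the 561 or 543 nm laser on, check the detector assignments and filters, then make a new smear with fresh SYTO 9 in case the aliquot contains PI.

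If you must scan simultaneously, move the red window to longer wavelengths and use linear unmixing. Alternatively, measure the background-corrected red to green ratio in the SYTO 9 smear and subtract that fraction of green from each red image.

That subtraction may also rescue existing images, provided they are unsaturated and the smear was acquired at identical settings. Otherwise, repeat with fresh specimens, because the uncorrected percentages overstate killing. Some cells will still appear in both channels afterward, since PI doesn't always fully displace SYTO 9, so score those consistently as membrane damaged.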